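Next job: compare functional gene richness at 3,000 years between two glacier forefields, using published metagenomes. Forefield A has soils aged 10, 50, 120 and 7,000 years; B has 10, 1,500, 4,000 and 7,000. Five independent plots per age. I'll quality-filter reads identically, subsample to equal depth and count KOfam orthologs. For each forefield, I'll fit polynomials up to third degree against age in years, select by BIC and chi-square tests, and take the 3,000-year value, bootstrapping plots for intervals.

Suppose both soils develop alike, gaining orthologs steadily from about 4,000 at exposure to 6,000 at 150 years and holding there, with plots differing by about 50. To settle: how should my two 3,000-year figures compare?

Let's put the expected means on the board. For A we have about 4,130, 4,670, 5,600 and 6,000 orthologs. For B we have 4,130 followed by 6,000 three times. Both soils truly hold 6,000 at 3,000 years, so the question is whether polynomials can recover that from these ages.

In A, the first three points lie on a line rising about 13 orthologs per year, and the fourth is nearly 7,000 years away. A straight line fits badly. A quadratic fits almost perfectly by continuing the early climb, peaking near 3,500 years and descending to the last point. We get roughly 4,000 + 13.6t − 0.0019t², which is about 28,000 at 3,000 years. It misses the sampled means by only a few orthologs, against plot scatter of 50, so BIC will usually choose it and the chi-square test will be satisfied. A cubic would be far less stable across the gap.

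In B, a quadratic cannot follow the jump and three level points within that scatter, so we select the cubic. It passes through all four means and gives roughly 6,270 at 3,000 years. The neighbouring samples at 1,500 and 4,000 years keep the overshoot small.

Would bootstrapping warn us? Resampling plots never puts an observation into A's gap. Quadratic fits will cluster around the wrong value, while any resamples selecting a cubic may scatter wildly.

So we should expect roughly 28,000 for A against 6,300 for B, a spurious difference of more than fourfold. We should instead fit a rise followed by a plateau, which would return about 6,000 for both. Using log age would also reduce the distortion. Even then, A's figure depends on the assumed shape, and a direct comparison requires samples from A near 3,000 years.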